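A barrier between two partners can make either seem inactive or missing. Cell biologists testing whether lipid travels between separated cells can miss the transfer, possibly because the dividing membrane stops large carriers. Unfiltered fluid from the donor cells reveals it.

Biotechnologists can likewise overlook nearly all of a peptide released by leaky bacteria, probably because it sits in membrane bubbles that resist acid extraction. Detergent treatment and a gel expose it. Both negatives may really describe access.

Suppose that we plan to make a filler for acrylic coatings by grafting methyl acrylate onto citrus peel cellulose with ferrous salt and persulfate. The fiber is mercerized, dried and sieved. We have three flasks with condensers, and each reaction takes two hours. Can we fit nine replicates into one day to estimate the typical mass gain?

That timetable assumes that a dried solid admits reagents at once, but if entry is blocked, every replicate repeats the same underestimate. Pores, probably closed during drying, would act like the membrane or the bubbles. Expect a few percent grafting where over 80% is possible, and a useful filler abandoned.

The fiber needs reswelling, so begin a day earlier. Stir nine 0.5 g portions, each in 100 mL of water, for 24 hours at room temperature, staggering the starts. React each in its own soaking water with equimolar iron and persulfate. Shorter soaks are untested, so save time by omitting nitrogen purging, which brings no benefit under a condenser.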